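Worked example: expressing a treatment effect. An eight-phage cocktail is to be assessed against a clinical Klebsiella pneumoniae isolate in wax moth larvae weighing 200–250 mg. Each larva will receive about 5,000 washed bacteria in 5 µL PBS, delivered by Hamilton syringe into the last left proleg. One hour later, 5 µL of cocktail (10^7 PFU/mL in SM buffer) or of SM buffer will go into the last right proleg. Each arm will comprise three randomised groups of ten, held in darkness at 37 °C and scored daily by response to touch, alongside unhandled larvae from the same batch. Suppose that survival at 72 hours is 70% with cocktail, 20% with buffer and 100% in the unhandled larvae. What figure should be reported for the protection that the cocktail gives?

From the larva's side, both infected arms have almost the same experience. Each animal is restrained, punctured and given bacteria, then waits an hour while the wound clots and haemocytes begin responding. A second puncture on the opposite side follows, bringing the total volume to 10 µL, which a larva of this size ordinarily tolerates. The bacteria have time for perhaps a division or two before about 50,000 phage particles arrive, nominally ten per inoculated cell. The phages therefore meet an early infection, and the result describes early treatment.

The unhandled larvae experience neither puncture, so their survival establishes batch health without measuring injection injury. Some deaths in the infected arms could be due to handling. However, competent proleg injections usually kill few larvae, and both arms receive the same wounds, volumes and buffer. Such losses could slightly alter the share of deaths attributable to Klebsiella, but could not plausibly create a gap of 15 larvae in 30.

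A treated larva might also sense bacterial debris in the phage preparation and mount a stronger immune response. At only 50,000 particles, a dose normally reached by substantial dilution of a stock, carryover should be small. It would also arrive after live bacteria had already triggered those defences, making it an unlikely explanation for so large a benefit.

The figure to report is an absolute increase in 72-hour survival of 50 percentage points, from 20% with buffer (6 of 30) to 70% with cocktail (21 of 30). The 95% interval is roughly 25 to 67 points if larvae are treated as independent. If a relative measure is wanted, mortality falls from 80% to 30%, a 62.5% reduction, which should be labelled as such. The buffer arm is the proper comparator, and the unhandled group requires no correction to be made.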